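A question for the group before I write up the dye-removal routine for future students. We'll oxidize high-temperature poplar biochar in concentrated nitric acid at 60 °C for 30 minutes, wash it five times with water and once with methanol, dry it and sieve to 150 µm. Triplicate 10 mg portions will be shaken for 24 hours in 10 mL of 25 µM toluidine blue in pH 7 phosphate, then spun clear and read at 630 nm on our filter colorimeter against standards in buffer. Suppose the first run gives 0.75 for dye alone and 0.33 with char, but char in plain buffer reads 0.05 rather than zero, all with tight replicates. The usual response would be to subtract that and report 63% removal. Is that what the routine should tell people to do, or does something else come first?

The arithmetic is right: 0.33 minus 0.05 leaves 0.28, or 63% removal. But subtraction assumes that whatever the char releases simply adds absorbance and leaves the dye alone.

Nitric acid creates carboxyl groups and can break off acidic, humic-like fragments. Five water washes should remove the acid, and nitrate does not absorb at 630 nm anyway. Drying removes the methanol. The fragments, however, can survive washing while protonated and then dissolve during a day in pH 7 phosphate. High-temperature char is relatively resistant, but your blank shows that something reaches the supernatant. It could be fines, despite the clear spin, or dissolved brown material, which absorbs so weakly in red light that 0.05 need not mean a trace.

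Now add the dye. Loss to the tube should be largely covered by the dye-only control, and dye on the pellet is what you want to measure. But toluidine blue is cationic and can also stack on dissolved or colloidal polyanions, shifting its absorption from about 630 nm toward 550 nm. That dye would remain in the liquid while your colorimeter counted much of it as removed. Neither tight replicates nor standards in buffer would reveal this, and subtracting the blank would increase the overestimate.

I cannot tell whether this is happening, but I am confident it deserves a check before becoming routine. Have students first add a small volume of concentrated dye to char-only supernatant and to plain buffer, giving about 10 µM, near the apparent residual concentration, and compare the readings after subtracting each blank. If they agree within replicate scatter, subtract and report 63%. If the supernatant reads low, wash the char in the phosphate buffer until it passes that test, then repeat the removal measurement.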